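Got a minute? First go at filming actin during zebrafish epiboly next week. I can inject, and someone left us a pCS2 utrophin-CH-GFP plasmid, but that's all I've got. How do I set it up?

Make capped mRNA and inject it at the one-cell stage, because plasmid DNA expresses too late and too patchily. Sequence the plasmid now, linearise after the polyA signal (usually NotI, provided it doesn't cut the insert), and transcribe with an SP6 mMessage mMachine kit. Clean up the RNA, check it on a gel and freeze small aliquots at −80°C.

Inject about 1 nl, trying 50, 100 and 200 pg, and keep uninjected siblings. Use the lowest dose that images well without delaying epiboly, since excess utrophin stabilises actin.

At 28.5°C, epiboly starts just after 4 hours, reaches shield at 6 and finishes around 10. Dechorionate with forceps on agarose and transfer with a fire-polished glass pipette, as embryos burst on contact with air. Mount five or six sideways in a glass-bottom dish in 0.5% low-melting agarose in E3, cooled to about 32°C, then cover with E3.

On a confocal, start with 20×, low 488 nm power and 60 to 100 µm stacks at 2 µm steps every two minutes, holding 28°C. Leave room for the margin to advance, and look for the actin ring from shield onwards. For cortical flow, use 40× and shallow stacks every 5 to 10 seconds.

Inject a second clutch an hour later so you get another chance at mounting.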